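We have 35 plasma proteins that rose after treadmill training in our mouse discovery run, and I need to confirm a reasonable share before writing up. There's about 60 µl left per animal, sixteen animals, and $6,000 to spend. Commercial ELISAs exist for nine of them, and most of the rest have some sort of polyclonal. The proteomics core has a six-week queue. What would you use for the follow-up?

I would use targeted mass spec, specifically parallel reaction monitoring (PRM), and join the queue now. It can measure all 35 in a few microliters. Nine ELISAs at roughly $500 to $700 each would take most of your money and probably more plasma than you have, while validating the polyclonals could easily outlast the queue.

1. Get a quote and have the core review your discovery data. As a rough budget, allow $3,000 for setup and runs, $1,800 for peptides and $1,200 for two ELISAs.
2. Choose two or three unique peptides per protein from those already observed, avoiding missed cleavages, methionine and glycosylation sites. Order crude heavy-labeled versions now, starting with your top 15 to 20 proteins if money is tight. Crude standards are fine for fold changes.
3. Thaw once on ice and aliquot about 15 µl for PRM, 30 µl for ELISAs and 15 µl in reserve. If discovery needed depletion or enrichment, plan on the same here and check the volume first.
4. Pilot on pooled plasma, then run all sixteen in random order with repeated pool injections, aiming for CVs below 20%.
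5. While waiting, run ELISAs for the one or two proteins your story depends on, since these add an independent method. Check dilution linearity on the pool first.
6. Define confirmation beforehand, such as a change in the same direction at 5% FDR, and report every target tested.

If six weeks is too long, try an outside core. A Luminex panel is better for any low-abundance cytokines it covers, and I would reserve westerns for abundant proteins with a knockout-validated antibody.

Before ordering, check whether the hits track hemoglobin or platelet proteins, because bleeding differences can mimic a training effect. Also, if these are the discovery animals, describe the result as technical confirmation. Biological replication needs a fresh cohort.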